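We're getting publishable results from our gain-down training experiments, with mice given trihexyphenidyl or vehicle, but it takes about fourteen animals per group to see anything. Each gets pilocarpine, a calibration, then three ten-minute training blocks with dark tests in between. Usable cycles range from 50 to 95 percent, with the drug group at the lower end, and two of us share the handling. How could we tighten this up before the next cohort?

I'd start with pupil control. Trihexyphenidyl is an antimuscarinic, so it opposes pilocarpine, and the drug group's pupils may be widening during the dark tests. That would explain their lost cycles, and because clipping and calibration errors can lower measured gain, it could also masquerade as learning.

Before running more animals, plot pupil diameter and usable cycles by group and test block, and watch the worst recordings. Rejections with large pupils point to the iris, while bursts with normal pupils suggest movement. Check whether the group difference survives at comparable diameters, and whether results split by handler.

Then I'd make these changes, in order of likely benefit:

- Fix the timing of the drop and injection, for example 1 to 2 percent pilocarpine 15 minutes before calibration. Calibrate once the drug has taken effect, at several light levels so you can correct for diameter, and recheck at the end.
- If pupils are widening, pilot 1 to 2 microlitres of brimonidine 0.2 percent/timolol 0.5 percent (Combigan) five minutes before pilocarpine. Brimonidine reduces noradrenaline release at the dilator, bypassing the blocked receptors. The benefit is uncertain with trihexyphenidyl and the drops can sedate, so check pupil size, and compare gain and learning in vehicle mice with and without them. If they help, use them in both groups at every session.
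- Keep dark tests to about 30 to 45 seconds, starting at the same delay after lights off. Take three baseline runs, since a noisy baseline contaminates every normalised value.
- Habituate for three days, and give the same brief alerting sound before each test, as drowsiness also lowers gain.
- Have each mouse stay with one handler, with both of you running equal numbers from each group, blinded and at similar times of day.
- Automate desaccading and rejection with criteria set in advance, and analyse all time points in a mixed model with baseline gain as a covariate.

Include a few drug-treated mice that get the same session without visual training. Any fall in their gain shows how much of your effect isn't learning.

If pupils remain too large, more pilocarpine risks systemic effects, so I'd lower the trihexyphenidyl dose or move to magnetic eye tracking. Fourteen per group isn't unreasonable for a modest learning effect, but a counterbalanced crossover, a week or more apart with baseline recovery confirmed, could reduce it.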